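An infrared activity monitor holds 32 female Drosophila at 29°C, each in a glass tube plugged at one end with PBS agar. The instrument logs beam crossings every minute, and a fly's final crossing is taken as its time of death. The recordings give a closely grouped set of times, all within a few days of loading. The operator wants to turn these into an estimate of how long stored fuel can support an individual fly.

The usual analysis equates the final crossing with fuel exhaustion, but the beam registers death from any cause.

In a simple model, let R be the time reserves could last, and M the time a fly tolerates its medium. The monitor records T = min(R, M), so T ≤ R. On PBS, which is mainly sodium chloride without trace metals, T can fall days short. More tubes or finer timing only sharpen that underestimate.

To approach R, we must raise M without feeding the fly. Plug the tubes with 2% agar containing the holidic diet's minerals and buffer. After autoclaving and cooling to 60°C, each litre receives sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃), then separate stocks supplying 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Keep the plugs moist, and allow for survival of up to about ten days.

Support for this is narrow, so include PBS, water and pH-matched mineral plugs without acetic acid, which carries a few calories. T remains a lower bound unless triglyceride and glycogen are depleted near death.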